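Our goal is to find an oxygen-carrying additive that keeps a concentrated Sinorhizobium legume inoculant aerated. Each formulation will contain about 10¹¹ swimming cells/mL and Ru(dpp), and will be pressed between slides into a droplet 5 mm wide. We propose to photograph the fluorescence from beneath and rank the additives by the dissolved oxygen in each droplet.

A hasty ranking could reward the most starved droplet. In dense E. coli, the anoxic centre dims and registers as oxygen, which I suspect is the work of settled cells scattering light. Sinorhizobium may do likewise.

Diffusion supplies oxygen over a distance L at roughly D·c_sat/L², where D is diffusivity and c_sat is saturation in molecules/mL. Equating this with demand, uptake per cell k times density n, gives L = √(D·c_sat/(k·n)). Use values for your strain and formulation, and expect a core when the radius exceeds L.

Quenching gives c = (I₀/I − 1)/K, with anoxic brightness I₀ and constant K calibrated for each additive. Any extra loss of brightness I therefore becomes oxygen, and the error grows with core area.

So trace the immotile core in bright-field at every time point and sum only outside it, checking that oxygen nears zero at the boundary. Admit core pixels only if sealed, deoxygenated samples in your chamber read zero both without cells and with settled cells at core density. Meanwhile, rank additives by shell oxygen and list each core as inferred anoxic.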